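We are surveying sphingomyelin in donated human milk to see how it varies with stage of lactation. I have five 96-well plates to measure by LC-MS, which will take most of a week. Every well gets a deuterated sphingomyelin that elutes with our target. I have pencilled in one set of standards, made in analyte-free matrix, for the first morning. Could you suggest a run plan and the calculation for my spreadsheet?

Make room for a full standard curve on every plate. Sphingomyelin's ratio to its labelled partner can wander during a week despite co-elution, so a slope that falls 15% would make later milk read about 15% low against your opening curve.

Randomise lactation stages across plates. Fit each curve separately with 1/concentration weighting, then calculate concentration = (area ratio − intercept)/slope from the acceptable curve closest in injection time. Drift varies between runs, so include six pooled milk controls per plate and check that their calculated concentrations show neither trends nor steps.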